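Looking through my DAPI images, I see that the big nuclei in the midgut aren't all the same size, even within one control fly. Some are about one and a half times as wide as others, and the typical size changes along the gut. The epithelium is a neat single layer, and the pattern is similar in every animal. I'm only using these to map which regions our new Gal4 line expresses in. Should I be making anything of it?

No, that's normal. The big nuclei belong to enterocytes, which become polyploid by endoreplication and don't all reach the same ploidy. Their size also varies with region and with how flattened they are. A tidy single layer with the same pattern in every fly is what a healthy midgut looks like.

For your mapping, the regional differences are useful landmarks. Use them alongside the constrictions and the copper cell region to assign R1 to R5, and tile whole guts from the proventriculus to the Malpighian tubule junction so you can record expression as a fraction of gut length. If the middle boundaries are unclear, anti-Cut marks the copper cells.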